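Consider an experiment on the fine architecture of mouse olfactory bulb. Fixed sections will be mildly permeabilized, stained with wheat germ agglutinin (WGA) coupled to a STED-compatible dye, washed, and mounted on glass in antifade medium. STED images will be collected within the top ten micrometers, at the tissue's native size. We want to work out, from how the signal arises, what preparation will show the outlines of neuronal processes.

The signal depends on how much dye binds, how much survives processing, and the volume it finally occupies:

Final label concentration = stained concentration × retained fraction ÷ (linear expansion factor)³.

In fourfold expansion microscopy of mouse brain, the denominator is 64, and WGA signal is also poorly retained with standard anchoring. That is when biotinylated WGA, streptavidin acrylamide before gelation and a biotin dye afterward give a brighter result. Outcomes differ between labs, so people expanding tissue should check both the loss and the gain.

These sections, however, are imaged at their native size. The denominator is 1, and the label never has to survive gelation, digestion or denaturation. Whatever causes the loss in gels, those steps are absent. The stain seen after washing is the stain that will be imaged, and streptavidin acrylamide would have no gel to join.

That leaves binding, penetration and imaging, which lead to the ordinary procedure:

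1. Permeabilize the fixed sections mildly, as planned.
2. Incubate with dye-conjugated WGA at your usual concentration and time, protected from light. This sets the starting concentration of label.
3. Wash out unbound conjugate, which would otherwise reduce contrast.
4. Mount in the antifade medium, with the tissue against a coverslip suited to the objective.
5. Take a confocal stack to see how signal varies with depth. Under these conditions, dye-conjugated WGA reaches a few tens of micrometers from the surface, so the planned top ten micrometers lie within its range.
6. View an unstained section at the same settings to distinguish autofluorescence from staining.
7. Choose well-stained fields and acquire the STED images, adjusting excitation and depletion power as usual to balance resolution against bleaching.

Here, a bright stained section is direct evidence that the label is available for imaging. Go ahead with the dye-conjugated WGA.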